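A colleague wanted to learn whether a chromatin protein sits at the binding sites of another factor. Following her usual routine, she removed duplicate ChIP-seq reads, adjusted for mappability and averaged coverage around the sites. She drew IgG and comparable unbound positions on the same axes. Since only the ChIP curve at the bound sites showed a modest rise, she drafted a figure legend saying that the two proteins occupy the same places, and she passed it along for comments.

Add matched input at both bound and unbound sites before keeping that legend. Unprecipitated chromatin can itself pile up two- to threefold at such sites and escape every check used here. Compare ChIP-to-input ratios between the two groups, using Fisher's exact test on each bin's raw counts. Similar ratios mean that no enrichment beyond input was detected. Even a higher ratio can mislead, particularly at active promoters or strongly expressed genes. Exclude a trough in input, then verify binding by another assay or show that the same antibody gives no enrichment in knockout cells.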